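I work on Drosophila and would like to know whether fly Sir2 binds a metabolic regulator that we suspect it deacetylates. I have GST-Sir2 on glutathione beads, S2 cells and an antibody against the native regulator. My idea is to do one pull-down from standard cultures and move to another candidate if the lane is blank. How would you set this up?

I would split the cultures first, giving half the sirtuin inhibitor nicotinamide and half vehicle while they are still growing. In mouse MC3T3-E1 cells, that pretreatment lets SIRT7 beads capture endogenous Osterix, which they otherwise recover poorly. A single blank lane could therefore cost you a real partner. The benefit isn't established for fly Sir2 or S2 cells, so treat this as a comparison worth making.

Keep the pilot small, because a day of nicotinamide alters cell function. You could borrow 10 mM for 24 hours from osteoblast work and adjust from there. Adding it only at lysis cannot restore modifications already removed.

Incubate equal amounts of each lysate with GST-Sir2 and GST-only beads overnight at 4°C without added NAD⁺, wash five times, and blot alongside both inputs. For each condition, calculate (GST-Sir2 signal − GST signal) ÷ input signal. If treatment raises that fraction, your standard cultures are under-detecting the interaction. Run both arms before you move to the next candidate.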